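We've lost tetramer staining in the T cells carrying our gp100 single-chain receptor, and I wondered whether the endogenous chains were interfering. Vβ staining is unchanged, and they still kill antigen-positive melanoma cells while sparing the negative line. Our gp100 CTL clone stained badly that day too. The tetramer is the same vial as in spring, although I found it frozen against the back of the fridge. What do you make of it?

Freezing has most likely ruined the tetramer, as it damages both the complexes and PE or APC. Endogenous chains can't explain the clone staining badly too, and unchanged Vβ with specific killing says your receptor is working.

- Stain the clone and your transduced cells with old and fresh tetramer side by side, including untransduced cells. If only the fresh one works, discard the old vial.
- If both fail, check the cytometer channel with beads, then try fresh buffer and add tetramer before anti-CD8, which can block binding.
- Revisit chain interference only if the clone recovers and your cells don't.

Meanwhile, carry on using Vβ and killing as readouts. Store the replacement in the dark at 4°C, away from the back wall, and spin it before use.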